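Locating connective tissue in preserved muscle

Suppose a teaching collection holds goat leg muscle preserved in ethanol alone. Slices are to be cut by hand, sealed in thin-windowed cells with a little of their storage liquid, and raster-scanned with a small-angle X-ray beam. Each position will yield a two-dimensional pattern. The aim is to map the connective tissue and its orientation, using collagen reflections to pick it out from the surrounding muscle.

Whether collagen reflections make a good marker depends on preparation. They fail in formalin-fixed muscle embedded in Technovit 9100. There, on the little evidence available, the collagen peaks vanish at embedding and the myofibril peaks remain at about 1.4 times native q, so a collagen mask misses real connective tissue. This is why an embedding protocol is first checked on unprocessed, pretreated and embedded pieces from one source.

The goat slices have met only ethanol. That treatment removes the myofibril peaks and leaves collagen's higher orders, so the ordinary expectation that the collagen signal will outlast the muscle signal is correct. Proceed as follows.

1. Calibrate the q scale with a standard such as silver behenate, and cover a range containing several higher collagen orders.

2. Record a cell containing only storage liquid. Correct the tissue patterns for transmission and subtract this background.

3. Sum patterns from a visible seam of connective tissue. Find the meridional reflections, which lie along the fibril axis at q = 2πn/D, where n is the order and D is the period. The native value of roughly 67 nm is a guide for indexing.

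4. Choose a clear higher order and centre an integration window on its observed position. Estimate the baseline from either side.

5. At each scan point, integrate the intensity above that baseline. Mark points that stand clear of the noise in neighbouring muscle, and compare the mask with a photograph of the slice.

6. Within the mask, plot the reflection's intensity against azimuth. The direction of its maxima gives the fibril orientation projected onto the slice.

Missing myofibril peaks are expected after ethanol and do not indicate disease. Any period quoted should be described as that of ethanol-stored tissue. With no embedding stage to test, segment these slices by their collagen reflections as planned.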